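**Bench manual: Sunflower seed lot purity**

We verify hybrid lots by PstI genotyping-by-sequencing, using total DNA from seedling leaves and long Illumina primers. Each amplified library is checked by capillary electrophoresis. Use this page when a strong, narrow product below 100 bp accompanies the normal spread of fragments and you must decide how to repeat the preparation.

1. Test water and lambda, nuclear, chloroplast, mitochondrial and total DNA identically, because size cannot prove primer dimer. Mitochondrial DNA yields a similar product in common bean, but sunflower needs its own evidence.

2. Troubleshoot reagents if water or lambda is positive. Continue below if only mitochondrial and total DNA are.

3. Treat ground leaf with buffered 0.5% Triton X-100 to rupture organelles. Extract the nuclear pellet after 10 minutes at 200 g.

4. Run about 24 two-step cycles (95°C and 72°C, 20 seconds each) to limit partial annealing.

5. Confirm improvement before size selection, which conceals the product.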